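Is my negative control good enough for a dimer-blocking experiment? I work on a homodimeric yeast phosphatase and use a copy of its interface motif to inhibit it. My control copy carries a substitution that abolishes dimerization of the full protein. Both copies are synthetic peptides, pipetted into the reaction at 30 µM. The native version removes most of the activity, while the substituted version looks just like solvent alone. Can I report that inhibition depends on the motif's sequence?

Rejecting this control would mean discarding a sound result. Point mutants become risky when the motif is fused to the enzyme it blocks. The linker can then hold it beside an intact site at an effective concentration in the millimolar range, enough for a badly weakened motif to inhibit.

Your peptides are free in solution, so the enzyme sees only the 30 µM you added, and your mutant is demonstrably inert at that dose. Keep it, show both peptides beside the solvent control with replicates, and report sequence-dependent inhibition.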